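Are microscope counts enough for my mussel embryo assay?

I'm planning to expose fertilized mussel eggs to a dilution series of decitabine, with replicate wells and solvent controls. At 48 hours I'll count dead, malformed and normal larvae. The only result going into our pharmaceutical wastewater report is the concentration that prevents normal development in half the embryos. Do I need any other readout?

Your counts are enough. Trouble arises when people take malformations as proof that a drug removed DNA methylation, because cytidine analogs injure some invertebrate embryos while removing very little. That claim would require a direct methylation measurement.

Your report asks only how much drug causes harm, and the answer holds whatever the mechanism. Check that controls develop well, count dead and malformed embryos as affected, and fit a concentration-response curve that allows for background abnormalities. Run the assay as planned and report the EC50 with its confidence interval.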